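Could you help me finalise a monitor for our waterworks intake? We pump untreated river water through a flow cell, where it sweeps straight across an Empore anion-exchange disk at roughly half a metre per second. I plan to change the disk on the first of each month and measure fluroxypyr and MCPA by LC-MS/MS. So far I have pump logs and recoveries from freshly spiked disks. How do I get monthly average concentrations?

Start by protecting the disk and changing it more often. Your cell exposes it to fast river water, where a bare disk can start to fail physically in about seven days. After a month you might struggle to remove and elute it, whatever your fresh-disk recoveries suggest.

1. Fit a methanol-soaked, rinsed 0.2 µm polyethersulfone membrane over it. Run without one only for detection checks lasting one to four days.
2. Try spare disks in the cell and examine them at intervals. The seven-day estimate has little behind it, and your geometry could shift it.
3. Calibrate the covered cell at working flow with a steady, measured concentration, sampling several times during week one and continuing to two weeks.
4. Fit M(t) = M∞(1 − exp(−kt)). Obtain Rs by dividing the slope up to ln(2)/k by the mean water concentration.
5. Schedule changes within the shorter of the two half-times and the lifetime you have verified. Even covered disks may reach half of equilibrium in six days.
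6. Calculate M/(Rs × t) for each disk, then average across the month, weighting by days exposed.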